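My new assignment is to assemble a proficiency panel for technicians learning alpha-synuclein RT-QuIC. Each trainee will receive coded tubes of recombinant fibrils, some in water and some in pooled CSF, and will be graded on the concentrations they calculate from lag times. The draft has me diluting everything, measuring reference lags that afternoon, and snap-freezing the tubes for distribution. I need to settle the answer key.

My key would describe tubes that nobody receives. Once frozen and thawed, fibrils in water can start aggregation markedly earlier, especially in the weakest tubes, and refreezing for a retest can push them further. The CSF tubes should change little. A careful trainee using fresh standards could thus overestimate only the water samples and fail.

I will instead issue single-use concentrated aliquots and have the coded dilutions made on the day. Support for the freezing effect is slim, so I will first try our own fibrils after zero, one and five cycles in each liquid, with replicates and unseeded wells, on three separate occasions.

Fitting lag = a − b × log10(concentration) lets me express a tube's shift from the standards, Δt, as a fold error of 10^(−Δt/b). I will check slopes as well, since a uniform allowance would miss the dilute end.

The CSF tubes need standards in the same negative pool, because CSF alone may quicken or slow the assay. Before changing pools, I will spike several donors' fluid identically beside water, and I will grade any cross-donor estimates loosely.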